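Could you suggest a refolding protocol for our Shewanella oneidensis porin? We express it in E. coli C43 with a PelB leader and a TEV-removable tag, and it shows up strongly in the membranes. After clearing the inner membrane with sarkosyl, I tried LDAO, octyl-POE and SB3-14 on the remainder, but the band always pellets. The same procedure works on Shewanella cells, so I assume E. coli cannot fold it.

Hold off on refolding. All three attempts followed sarkosyl, which can itself make a porin unextractable from E. coli membranes, whatever happens in Shewanella. Prepare fresh total membranes and rotate portions overnight at 4 °C in 5% Elugent or 1% SB3-14, with and without the pretreatment. Spin for an hour at 100,000 × g and blot matched amounts of all fractions, including the wash. This effect is thinly documented, so let that blot decide. If omitting sarkosyl releases your protein, purify it that way and then assess folding. Test cleavage before choosing SB3-14, which can inactivate TEV.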